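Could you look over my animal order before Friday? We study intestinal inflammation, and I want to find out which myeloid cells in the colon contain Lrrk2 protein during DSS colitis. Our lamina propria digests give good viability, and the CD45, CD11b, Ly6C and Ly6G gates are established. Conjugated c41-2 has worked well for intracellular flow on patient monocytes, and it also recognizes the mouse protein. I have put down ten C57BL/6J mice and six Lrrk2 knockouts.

Comparing wild types with knockouts is the usual design, but it may give you overlapping histograms. Cultured mouse macrophages have roughly fivefold less LRRK2 than human ones, a shortage that another clone is unlikely to overcome.

Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466) as your measurement group, since their macrophages approach human levels. Subtract the matching knockout median from each transgenic population's median. Support for this is limited and comes from other tissues, so pilot colon digests first, including nontransgenic littermates to test native detection. Report transgenic values as overexpression.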